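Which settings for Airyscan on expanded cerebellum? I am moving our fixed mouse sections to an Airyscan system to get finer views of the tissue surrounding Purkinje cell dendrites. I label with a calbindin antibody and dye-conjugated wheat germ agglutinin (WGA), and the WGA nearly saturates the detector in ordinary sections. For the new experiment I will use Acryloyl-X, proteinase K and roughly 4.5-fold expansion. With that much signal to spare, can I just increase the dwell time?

Transfer the WGA pattern to acrylamide-modified streptavidin before you cast the gel. Acryloyl-X anchors proteins through amines, and WGA has few lysines, so much of it apparently never attaches and is washed away. Longer dwell times cannot record missing dye. Your calbindin antibody should anchor adequately, but its retention tells you nothing about the lectin's.

Treat these amounts as starting suggestions, since they have not been validated.

1. Permeabilize fresh sections mildly. Incubate in biotinylated WGA at 5–20 µg/mL at least overnight, and wash thoroughly.
2. Incubate overnight in acrylamide-modified streptavidin at 10–20 µg/mL, then wash. It will become part of the polymer whether or not the WGA stays. Keep free biotin away so that binding sites remain open.
3. With antibody staining complete, anchor with Acryloyl-X, gel and digest.
4. Rinse out the protease and add a biotin-coupled fluorophore at about 1 µM overnight. Added this late, the dye escapes polymerization damage.
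5. Wash, expand, and choose dwell time on the expanded sample.

Labs have had mixed results, so test this in your own tissue first. Include a section lacking WGA to reveal endogenous biotin and nonspecific binding, and another with your current conjugate. For the latter, image the same anatomical volume before and after expansion at matched settings. The after-to-before ratio of integrated, background-subtracted signal estimates retention, R. Mean brightness scales as R/E³ for linear expansion E, or about R/91 in your case.

Look at signal against depth too, because labeling may reach only a few tens of micrometers from each face. A dim center calls for thinner sections or longer incubations. If the whole gel is dim, try shorter digestion to see whether more biotin binding survives.

Expect somewhat sparser labeling than in unexpanded tissue. Major dendrites are a realistic target, but the finest axons are not.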